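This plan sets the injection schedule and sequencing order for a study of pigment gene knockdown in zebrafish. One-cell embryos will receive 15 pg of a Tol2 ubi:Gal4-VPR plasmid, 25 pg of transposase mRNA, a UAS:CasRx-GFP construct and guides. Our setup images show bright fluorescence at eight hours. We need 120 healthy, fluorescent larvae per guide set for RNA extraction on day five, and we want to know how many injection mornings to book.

The schedule depends on changing the driver first. Ubiquitous Gal4-VPR at this dose with transposase should leave almost no larvae by day five, however bright the embryos look early. Extra mornings would supply only rare survivors that probably express little driver, making them poor material for measuring knockdown.

We will use QF-VPR and move CasRx under QUAS. It carries the same activation domain, but most embryos tolerate it, which implicates Gal4's DNA-binding domain.

Because QF-VPR is also toxic at high doses, we will pilot 1, 3, 7.5 and 15 pg with transposase, using about 100 embryos per condition across three clutches. Controls will be transposase alone and a frameshifted driver with transposase. We will count normal, deformed and dead larvae through day five and confirm fluorescence and target depletion.

Injections per guide set will equal 120 divided by the fraction of injected embryos that finish healthy and fluorescent, plus a margin. If that fraction were 0.4, we would need 300 and schedule 360. Sequencing will be ordered once knockdown is confirmed.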